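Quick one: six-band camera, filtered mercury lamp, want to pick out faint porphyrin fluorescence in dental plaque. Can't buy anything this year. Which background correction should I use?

I'd use a local linear baseline: estimate the autofluorescence under the porphyrin band from the bands on either side, and subtract it pixel by pixel, letting the line slope either way. Plaque porphyrins emit mainly around 620 to 640 nm, while tooth autofluorescence falls fairly smoothly through that region. I'm assuming you have a band near 635 nm and neighbours near 600 and 660 nm. A straight line won't follow the background exactly, so adjust the two weights until freshly cleaned, sound enamel comes out at zero.

First subtract a dark frame at the same exposure, flat-field each band and check that the bands line up, since small shifts give false signal at tooth edges. Use raw images with fixed gain, average several frames, and call a pixel positive when it is about three standard deviations above clean enamel. Dividing by a green band helps compensate for uneven illumination, although thick plaque also dims the green, so treat the result as an index.

If your bands don't bracket the peak, subtract a scaled green or yellow band instead, taking the scale factor from clean enamel. If the background varies a lot between enamel, dentine and gum, non-negative unmixing of all six bands is better. Keep it to about three components measured with your own camera. I'd avoid polynomial baselines, which can easily swallow a faint peak with so few points.

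Before trusting any of these, check for lamp leakage. Mercury has strong lines at 546 and 577 to 579 nm, and any that get past your 405 nm filter can inflate the baseline and hide the signal. Red lamp light can leak too and make the background rise with wavelength, which a scaled green band won't follow. Image something non-fluorescent, such as clean PTFE, with the room lights off. If it shows up in your emission bands, stack a spare excitation filter, leave out the affected band or use the PTFE spectrum as one of your unmixing components.

Let the lamp warm up for 15 to 20 minutes and keep it shuttered between images, because porphyrins bleach quickly. Imaging the same teeth before and after cleaning makes a good final check.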